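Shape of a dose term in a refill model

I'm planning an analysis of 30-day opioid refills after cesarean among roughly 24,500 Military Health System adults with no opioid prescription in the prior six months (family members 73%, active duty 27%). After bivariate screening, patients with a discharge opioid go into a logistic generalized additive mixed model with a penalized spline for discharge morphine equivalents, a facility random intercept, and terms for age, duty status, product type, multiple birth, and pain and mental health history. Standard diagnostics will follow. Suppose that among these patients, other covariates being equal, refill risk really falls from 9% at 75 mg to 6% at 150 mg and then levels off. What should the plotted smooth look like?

A logistic additive model plots its smooth in log-odds, centered to average zero across patients. Risks of 9% and 6% correspond to about −2.31 and −2.75, so the curve should fall roughly 0.44 units between 75 and 150 mg (odds ratio about 0.65), then flatten. The penalty will round the elbow, and the confidence band will widen where doses are sparse.

Could pooling active duty and family members distort this? Their dose curves would need to differ sharply, which nothing here suggests, and the duty status term already absorbs differences in baseline risk. Back-transformed at typical covariate values, expect a decline from about 9% to a plateau near 6%.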